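A biochemist would naturally assume that DNA which survives a huge excess of enzyme is resistant to it. Yet the repair enzyme APE1, which barely touches peptide-bearing damage in its standard buffer, cuts it slowly when magnesium is scarce and the solution slightly acidic. Nobody knows why.

Microbiologists meet something similar with indole, a small molecule that can shield Pseudomonas from an antibiotic. A mutant may seem unprotected at the dose that suits its parent, yet be protected at another, possibly because the balance of defense and stress has moved. Both false negatives come from borrowing another candidate's conditions.

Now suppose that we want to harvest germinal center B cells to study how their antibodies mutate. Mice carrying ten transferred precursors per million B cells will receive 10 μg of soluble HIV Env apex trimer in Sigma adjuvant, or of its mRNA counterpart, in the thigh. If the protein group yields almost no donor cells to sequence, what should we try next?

Here too, different materials are held to one condition, so a blank may show only that the condition is a poor fit. The thigh is our standard buffer, and the protein our apparently resistant DNA. Abandoning it would cost us half the study.

The analogy cannot name a better route, but one is known for this formulation in mice. A dose that barely primes from muscle works in the abdominal cavity, perhaps because the trimer stays intact. Mix 10 μg in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes, inject it intraperitoneally, and look for donor cells in the spleen on days 8 and 13. Retain thigh-injected protein as an additional route control.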